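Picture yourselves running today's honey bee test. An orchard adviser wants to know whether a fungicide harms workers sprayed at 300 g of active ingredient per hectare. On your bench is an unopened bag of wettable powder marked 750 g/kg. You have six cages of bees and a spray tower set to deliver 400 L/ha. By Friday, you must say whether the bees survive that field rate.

Assay the powder before you spray anything. Send three representative portions for validated chromatography against a certified standard, with checks on recovery and agreement.

Why not trust the bag? Even fresh product may contain a quarter less than stated, or a third more. Those sizes rest on thin evidence, so only analysis can tell you about yours. With a weak bag, you could weigh perfectly, spray perfectly and declare the bees safe at a rate they never received.

Now, 300 g in 400 L means 0.75 g of active ingredient per litre. Divide that by the measured mass fraction. The label suggests 1.00 g of powder per litre, but if the assay gave 600 g/kg, you would need 1.25 g.

Next, analyse a sample of each stirred mixture, taken as you load it. Weigh freshly sprayed discs before, during and after the run, remembering that 1 µL/cm² is 100 L/ha. Multiply measured grams per litre by measured litres per hectare. You can answer the adviser once that number reaches 300.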